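Dear student,

An early step can look flawless while a later one fails, so watching only the first makes us too optimistic. Consider LOVTRAP, which holds a protein on mitochondria until blue light frees it. Its sensor resets within a minute or so of darkness, tempting people to schedule a brief recovery. Yet the protein can remain loose, probably in part because its anchor aggregates. The timetable then rests on a recovery that never comes. This brings me to your plan.

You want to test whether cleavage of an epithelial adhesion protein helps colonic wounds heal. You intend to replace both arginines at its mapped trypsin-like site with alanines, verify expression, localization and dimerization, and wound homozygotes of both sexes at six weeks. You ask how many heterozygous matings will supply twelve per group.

Your three checks are like the resetting sensor, and a working gut barrier is like recapture. The mechanisms differ, but your calendar also assumes the step you haven't measured. The double alanine protein passes those checks, yet the mice typically die at two to three weeks, as nulls do. We can't yet say whether it is damaged or too thoroughly protected from necessary cutting. Counting on a quarter of each litter would leave you with almost nobody to study.

Please change only the P1 arginine, the one before the cut, to glutamine. It gives most of the resistance you want. Breed a pilot group, check cleavage in tissue, and compare survival, histology and permeability with wild-type, protease-null and substrate-null animals, abandoning the allele if it resembles the last. Even single mutants tend to live only two to three months, so pick a wounding age before their own defects appear, and calculate your matings from the fraction still healthy at that age.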